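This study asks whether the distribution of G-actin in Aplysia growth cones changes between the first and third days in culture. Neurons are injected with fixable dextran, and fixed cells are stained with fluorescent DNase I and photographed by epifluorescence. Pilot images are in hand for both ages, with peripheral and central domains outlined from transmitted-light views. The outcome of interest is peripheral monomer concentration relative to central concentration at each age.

Part of any DNase I image comes from pointed ends and mitochondria, and that part stays behind when soluble actin is washed out. Volume normalization cannot remove it, so a shift in organelles with age could pass for a shift in monomer. We will therefore measure the residual in both domains at both ages.

**Preparation.** Each replicate culture will supply two sister groups per age, each of about twelve cones. One will be fixed in formaldehyde and then permeabilized. The other will be extracted alive for 3–5 minutes, washed once, and fixed. The extraction solution will contain 100 mM PIPES (pH 6.9), 1% Triton X-100, 4% PEG 35,000, 5 mM EGTA, 5 mM MgCl2, 10 µM phalloidin, and 10 µM taxol, adjusted to about 1000 mOsm with salts and sucrose. All samples will receive 5 µg/mL DNase I, identical acquisition, and background subtraction.

**Primary measures.** In fixed-first cones, we will exclude near-zero dextran pixels and calculate R = DNase I/dextran and E = R(periphery)/R(center). Each domain's residual fraction, f, will be its extracted-first mean DNase I divided by its fixed-first mean. No dextran normalization will enter f, since extracted cells lose the marker.

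**Interpretation.** We anticipate greater f centrally, where mitochondria take up stain but exclude dextran, making E a probable underestimate. Because this expectation is thinly supported, our own fractions will decide. Greater f peripherally will flag enrichment as possibly artifactual.

**Secondary measure.** We will recompute enrichment from R × (1 − f), resampling both groups for bootstrap intervals. This unvalidated adjustment assumes that extraction removes every monomer and spares other sites, so it will always accompany unadjusted values.

**Controls and scope.** Paired images of fixed cells before and after permeabilization must show spatially even dextran loss. Additional dishes will receive 500 nM jasplakinolide for six minutes, which should level a gradient maintained by turnover. We will make no claims about absolute concentration or polymerization competence.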